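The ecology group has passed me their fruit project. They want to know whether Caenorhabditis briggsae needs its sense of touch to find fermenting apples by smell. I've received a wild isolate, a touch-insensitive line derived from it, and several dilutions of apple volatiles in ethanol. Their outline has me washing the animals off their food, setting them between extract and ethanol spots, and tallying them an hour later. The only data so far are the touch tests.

First I need to watch these animals after a wash. In C. elegans, touch-insensitive mec-4 worms stay clumped for some 15 minutes. If this line does likewise, it would meet an older, more diffuse gradient than its parent, and I might wrongly conclude that touch helps it find fruit. Neither a longer run nor ignoring worms at the center would equalize their exposure.

I'll time dispersal on blank agar. If both lines separate promptly, no wait should be needed. Otherwise, I'll plate both without extract or azide, remove the liquid, and give both as long as the slower one requires. Only then will I spot 1 µL each of extract and ethanol on opposite sides. Five minutes later, each spot gets 1 µL of 1 M azide.

After 2.5 hours at 20°C, I'll count paralyzed animals in equal fields and take (extract − ethanol) / (extract + ethanol), recording the fraction trapped too. These timings rest on experience with one C. elegans allele, so I'll check that enough animals arrive and that ethanol-only plates score near zero.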